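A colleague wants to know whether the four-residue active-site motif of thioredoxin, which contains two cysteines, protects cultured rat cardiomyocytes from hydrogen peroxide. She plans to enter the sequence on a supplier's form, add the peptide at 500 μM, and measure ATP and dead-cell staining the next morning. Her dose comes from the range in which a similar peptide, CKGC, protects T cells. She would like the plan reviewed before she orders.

Specify N-acetylation and C-amidation on the order, and confirm both on the certificate. The borrowed dose belongs to CKGC with those two caps, which, after pretreatment with dithiothreitol (DTT), protects at least one human T-cell line from Fas-triggered apoptosis. A bare sequence usually arrives with free ends, and CKGC in that form is reported to damage cells severely. If her peptide did likewise, she could mistake its damage for peroxide injury that it had failed to prevent.

Nobody should assume from CKGC that the thioredoxin peptide is either harmful or safe in cardiomyocytes, so the plan needs one preliminary plate, especially if she uses any uncapped stock. She should apply peptide alone at 10–600 μM, prepared as for the real experiment, with the same medium, cell density and exposure time. She should read ATP and dead-cell staining against vehicle matched for pH and any DTT.

I would approve the capped order and start the peroxide challenge once viability at 500 μM holds at about 90% of vehicle or better.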